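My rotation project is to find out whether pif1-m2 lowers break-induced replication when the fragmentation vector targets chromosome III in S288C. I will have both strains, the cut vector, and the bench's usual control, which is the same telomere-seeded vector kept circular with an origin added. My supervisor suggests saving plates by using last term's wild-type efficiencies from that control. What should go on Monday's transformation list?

First I must put both strains, wild type included, on pRS416 as their control. Our seeded circle needs no repair, yet it can give no colonies in pif1-m2, so I might have no denominator. Seed-free pRS416 does transform that mutant.

For each strain, I'll transform parallel aliquots with 100 ng of cut vector or pRS416 and divide vector colonies by pRS416 colonies. Swapping circles changes the wild-type efficiency too, so borrowing last term's numbers could produce a false defect. Monday's list is therefore two strains, each with both DNAs.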